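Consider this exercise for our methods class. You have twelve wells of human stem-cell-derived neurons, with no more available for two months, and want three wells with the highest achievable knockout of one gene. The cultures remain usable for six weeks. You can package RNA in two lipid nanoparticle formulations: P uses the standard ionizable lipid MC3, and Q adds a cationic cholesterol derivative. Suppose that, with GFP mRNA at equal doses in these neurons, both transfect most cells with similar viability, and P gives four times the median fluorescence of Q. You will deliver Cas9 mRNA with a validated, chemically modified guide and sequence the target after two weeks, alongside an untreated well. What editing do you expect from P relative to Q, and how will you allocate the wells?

The GFP result suggests that P should edit better, provided both cargoes are limited by the same step. Both formulations reach most cells with similar viability, so neither coverage nor toxicity separates them. The fourfold difference measures protein made from one short mRNA.

Editing asks more of the particle. It must package a message about five times longer together with a guide of roughly 100 nucleotides, retain both in the medium and release both from endosomes. The guide must then survive until Cas9 has been translated, load into it and reach the nucleus of a nondividing cell. Chemical modification reduces concern about degradation, and validation establishes that the guide can cut, but neither shows how much guide each formulation delivers.

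The extra positive charge in Q could bind RNA more tightly. That might lower GFP output while improving retention or protection of a short guide. If guide supply limits editing, Q could win despite making less protein. This is a plausible mechanism, not an established property of these particles.

The final readout also differs. Fluorescence scales with protein, whereas editing accumulates and stops once both alleles are altered. Neurons are known to accumulate indels slowly, over days to weeks, and both formulations might approach the same ceiling. A fourfold editing advantage for P is therefore unlikely, and even the ranking is uncertain enough that Q could match or beat it. Using P alone would never reveal that loss.

The calendar permits a direct comparison, since a two-week test leaves time for a second round. Treat three wells with P and three with Q, using equal doses of the actual Cas9 mRNA and guide, keep one untreated and reserve five. Sequence those seven at two weeks and compare frameshift frequencies. Because sequencing consumes the cells, give the winning formulation to three reserved wells by week three, choosing P if they tie. Those become the knockout cultures by week five, with two wells spare.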